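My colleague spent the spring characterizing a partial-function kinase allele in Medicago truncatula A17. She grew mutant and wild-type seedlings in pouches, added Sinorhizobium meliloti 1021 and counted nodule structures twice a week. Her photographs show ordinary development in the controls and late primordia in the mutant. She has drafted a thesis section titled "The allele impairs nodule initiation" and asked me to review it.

Her heading goes further than her experiment. Strain 1021 is a suboptimal partner for A17, and such a partner can make a weak allele seem to fail earlier than it otherwise would. The added lag may approach a week, enough to hide a maturation defect behind an apparent initiation defect. Normal controls do not exclude this, and more pouches would not reveal it. I recommended the following, with the first step mattering most.

1. Run both genotypes with 1021 and with the highly compatible S. medicae WSM419, side by side at equal inoculum density. Add a null allele if she has one.

2. Use lacZ- or GUS-marked bacteria to examine curling and infection threads around day 3. Punctual primordia do not guarantee normal threads.

3. Tally primordia, white nodules and pink nodules separately around days 4, 10 and 18, shifting dates to suit the controls. Find the mutant's difference from wild type for each strain, and test for a genotype-by-strain interaction.

4. Measure acetylene reduction at about three weeks, in nanomoles of ethylene per milligram of nodule per hour. Give the pink proportion too, since a few nodules may fix well while most stay white.

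5. Section pink WSM419 nodules at about four weeks, looking for too few uninfected cells, disorganized symbiosomes and excess starch.

6. Dry and weigh shoots at about eight weeks.

Defects present with both partners belong to the allele within these conditions, while those that change should be reported as strain-dependent. Her delay may survive the comparison, since evidence for the effect is limited and its mechanism is unknown. Until she checks, she should write, "Primordium formation was delayed with 1021, a suboptimal partner for A17," and leave the general stage undecided.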